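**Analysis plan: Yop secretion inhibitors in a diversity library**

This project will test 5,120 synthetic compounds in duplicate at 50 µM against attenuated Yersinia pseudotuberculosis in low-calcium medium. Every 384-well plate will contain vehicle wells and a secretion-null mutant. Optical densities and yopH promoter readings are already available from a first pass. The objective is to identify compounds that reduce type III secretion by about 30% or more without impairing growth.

**Primary endpoint.** Secreted YopM–β-lactamase will be measured for all compounds, using nitrocefin absorbance (A) at 490 nm in cleared supernatants. Promoter readings will not determine eligibility at any cutoff. They depend on feedback that appears to need at least 70% inhibition or so, and can remain normal at 30–50%.

**Calibration.** Since that estimate derives from few inhibitors, we will first plot both readouts against gel-measured secretion across reference titrations that include a partial inhibitor. Z′ against the null mutant will not count as evidence of sensitivity to partial effects.

**Hit calling.** After accounting for density, inhibition will equal 1 − (A_compound − A_null)/(A_vehicle − A_null). Replicate variability will determine the cutoff, and we will add replicates if 30% cannot be resolved. Reproducible hits will advance regardless of promoter activity.

**Confirmation.** We will exclude β-lactamase inhibitors and toxic compounds, examine native effectors and translocators on gels, and assess translocation into host cells.

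**Classification.** Hits that lower expression will be retested at 37 °C in high calcium beside an lcrF deletion. A decrease confined to low calcium will suggest feedback, while a decrease in both conditions will suggest an effect on expression.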